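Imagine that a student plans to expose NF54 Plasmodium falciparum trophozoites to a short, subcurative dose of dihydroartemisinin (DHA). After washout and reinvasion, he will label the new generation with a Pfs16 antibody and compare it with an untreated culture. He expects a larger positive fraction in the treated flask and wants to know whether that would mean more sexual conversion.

Question 1. How do the stained cells and the resulting percentage arise?

Parasites beginning gametocyte development make Pfs16, which the antibody detects. The student counts labelled parasites, divides by all parasites scored in that generation and multiplies by 100. Here those cells are the offspring of the trophozoites that met the drug.

Question 2. When would such a percentage be insufficient evidence of conversion, and does that apply here?

It is insufficient when early rings receive subcurative DHA and are stained within that same cycle. In NF54-10.3-Tom, positivity then increases while reporter and Giemsa counts remain about steady, so conversion should rest on one of those counts. This student waits until after reinvasion. In the cycle following ring or trophozoite exposure, Pfs16 agrees with both of the other measures.

Question 3. What should he do and conclude?

He should stain as planned, score both arms identically and compare the percentages across replicate cultures. He can interpret a reproducibly higher treated fraction as increased sexual conversion in the cycle after exposure.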